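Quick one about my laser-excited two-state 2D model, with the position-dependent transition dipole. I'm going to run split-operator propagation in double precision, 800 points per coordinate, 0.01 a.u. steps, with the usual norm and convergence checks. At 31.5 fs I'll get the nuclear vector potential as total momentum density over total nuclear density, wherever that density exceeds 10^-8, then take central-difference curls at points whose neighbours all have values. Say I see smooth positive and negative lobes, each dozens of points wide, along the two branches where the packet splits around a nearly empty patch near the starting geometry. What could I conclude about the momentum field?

You could conclude that the momentum field has real vorticity along those branches, with opposite senses of local rotation in the positive and negative lobes. It cannot be written there as the gradient of a single nuclear phase.

That is physically reasonable for two states. The total field is the population-weighted average of their phase gradients, so it has a curl wherever the population fraction changes in a direction across the difference between their momenta.

The nearly empty patch makes the cutoff worth a thought, since you are dividing by a small density. However, a density of 10^-8 corresponds to an amplitude of 10^-4, far above double-precision round-off, and your propagation is checked for convergence. The cutoff only selects which points you keep, without changing their values. Because you differentiate only where all neighbours have values, you never take a difference across an artificial edge. Noise or edge errors would also look like speckle or a rim a point or two thick, whereas your lobes are smooth and dozens of points wide.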